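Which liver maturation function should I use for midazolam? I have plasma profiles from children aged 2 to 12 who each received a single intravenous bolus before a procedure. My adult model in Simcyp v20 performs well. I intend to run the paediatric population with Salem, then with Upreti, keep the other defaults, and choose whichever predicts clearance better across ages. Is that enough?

Yes. Extra runs are needed for oral drugs with extensive gut metabolism, because v20 couples Salem to a maturing intestinal CYP3A4 curve and Upreti to none. For those drugs, you would set the gut curve yourself and vary it separately. Your doses were intravenous, so they bypassed intestinal first pass, and the comparison reflects the liver.

Go ahead, and favour the function whose predicted/observed ratios lie close to one without drifting with age. Labs report mixed results with these functions, so check against your own children before adopting either.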